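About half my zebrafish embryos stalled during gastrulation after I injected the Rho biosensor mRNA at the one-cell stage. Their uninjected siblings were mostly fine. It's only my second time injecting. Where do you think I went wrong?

Most likely you gave them too much mRNA. Rho biosensors can soak up active Rho or add extra RhoA, depending on the design, and gastrulation is sensitive to both. It's also easy to inject far more than you intend while you're learning.

These are the causes I'd consider, in order:

- The dose was too high or uneven. Calibrate each needle by injecting into mineral oil over a stage micrometer, where a drop 124 µm across is 1 nl. Try 25, 50, 100 and 200 pg in the same volume, and use the lowest dose you can image.
- The injection itself damaged them. Use a fine tip, keep to about 1 nl, and set the back pressure so that the needle doesn't dribble. Leaking yolk or deaths during cleavage point this way.
- The RNA prep was dirty. Leftover salt, ethanol or phenol is toxic, so column-purify it, check for a single band on a gel, and store single-use aliquots at -80°C.

One morning should separate these. Split a clutch into uninjected embryos, buffer with 0.05% phenol red, a trusted GFP mRNA matched to your top dose, and your sensor series, with about 40 in each group. If the buffer group stalls, it's technique, so ask an experienced injector to watch you. If GFP also causes stalling but buffer doesn't, the total RNA load is too high. If only the sensor does, especially in the brightest embryos, lower the dose, and clean up the RNA if even dim ones stall.

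Remove unfertilised and damaged eggs at about three hours so they don't confuse your counts. Keep the rest at 28.5°C and score at shield and bud stages, bearing in mind that injected embryos often run slightly late.

If every visible dose is harmful, inject one cell at the 8 to 16 cell stage. Mosaic embryos usually develop better, and isolated labelled cells are easier to image.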